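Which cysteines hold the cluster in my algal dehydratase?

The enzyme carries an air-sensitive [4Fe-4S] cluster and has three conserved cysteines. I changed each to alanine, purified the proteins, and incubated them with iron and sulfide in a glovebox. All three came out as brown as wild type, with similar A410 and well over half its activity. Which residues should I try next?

Best answer: Stay with those three. Excess iron and sulfide under anaerobic conditions can probably fill a site that is missing a ligand. A true ligand variant can then show almost normal absorbance and roughly two-thirds activity, although it holds its cluster poorly in cells or air.

Scan fresh preparations straight after purification, with equal air exposure and before adding iron. Divide each variant's A410/A280 by the wild type's A410/A280 to estimate relative occupancy. Then reconstitute identically, desalt, and rescan at matched concentrations. A value that starts around one-half and climbs toward one reveals a defect that reconstitution hides.

Also make all three doubles and the triple, and check that they fold. Assay equal protein amounts in the linear range. Progressive loss from singles to doubles to triple supports your assignment. Use the reconstituted triple as your candidate negative control and measure of nonspecific absorbance, and confirm cluster type by EPR and iron and sulfide analysis.

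Evidence for this tolerance is limited, and one substitution does inactivate many enzymes. The full series will show how yours behaves.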